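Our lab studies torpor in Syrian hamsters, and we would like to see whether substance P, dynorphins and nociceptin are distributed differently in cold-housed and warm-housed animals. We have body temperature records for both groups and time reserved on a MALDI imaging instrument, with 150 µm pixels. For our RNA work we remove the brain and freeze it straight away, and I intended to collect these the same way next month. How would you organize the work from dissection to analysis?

Build the collection day around heating the fresh brains, because nothing done later can restore a cleaved peptide. Snap-freezing, even a minute after decapitation, merely suspends peptidase activity, which probably returns as sections thaw onto the slide. The losses differ between regions, so they can change the very distributions you want to compare. Heat shuts the enzymes down for good. It can lift many intact peptide signals about two- to sixfold and bring nociceptin into view.

1. Bring a conductive heat stabilizer to 95 °C before you begin with the first hamster.
2. Dissect out the brain and lay it in the sample holder, uncut and unfrozen.
3. Evacuate the holder to get good thermal contact, and choose the fresh-tissue program that preserves structure, since it compresses the brain least.
4. Begin heating no later than one minute after decapitation. Match this interval across both housing groups.
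5. Allow the full time that the instrument sets for the tissue's thickness, so that heat reaches the center.
6. Only then freeze the brain, and keep it at −80 °C until sectioning.
7. Image as planned, normalizing peptide spectra to their root mean square.

The brains will be a little flatter from top to bottom and somewhat drier, with small holes. Your 150 µm pixels can tolerate that, but examine trial sections before attempting much finer images of small nuclei.

These expectations rest on limited evidence from rats, so first prepare a few hamster brains each way. Region by region, calculate substance P(1–9) intensity divided by intact substance P intensity. Look at both signals as well as the quotient. More parent with less fragment shows preservation, whereas more of both could simply reflect better sensitivity.

If you cannot borrow a stabilizer, frozen brains will still map abundant peptides. Publish the ratios alongside the images, and do not call an undetected peptide absent.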